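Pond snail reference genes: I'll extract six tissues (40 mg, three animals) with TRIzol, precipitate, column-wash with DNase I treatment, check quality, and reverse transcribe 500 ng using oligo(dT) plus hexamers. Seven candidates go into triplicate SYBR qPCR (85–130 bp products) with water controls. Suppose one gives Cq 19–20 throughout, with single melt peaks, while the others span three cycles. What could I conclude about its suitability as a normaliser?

With equal RNA input and near-complete doubling, a one-cycle range represents at most about twofold variation, whereas three cycles represents about eightfold. The question is whether something other than stable expression could hold one candidate so steady.

Residual genomic DNA deserves consideration because water controls cannot detect it, and a short genomic product could share the cDNA melt peak. However, Cq 19–20 typically corresponds to roughly 30,000–100,000 starting copies. With a snail genome of roughly one picogram per haploid copy, a single-copy gene would need tens of nanograms of DNA per well to supply that signal. This is comparable to the entire RNA-equivalent input of a typical well. After TRIzol partitioning and DNase treatment, even 1% DNA contamination would contribute only around 1% of the signal, and a modest gene family would not close that gap. Contamination would also have to be similar across six tissues to create a flat profile. It is an unlikely explanation, and a few no-RT wells would document this cheaply.

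Snail mucus and pigments could also inhibit reverse transcription or PCR differently between tissues. However, precipitation followed by column washing reduces carryover, and inhibition generally adds variation. To produce this constancy, it would have to offset the candidate's expression differences almost exactly in each tissue. The other six genes offer a check, since a shared technical effect would tend to move them together.

The result therefore supports this candidate as the most stable of the seven relative to total RNA, and as a suitable normaliser across these six tissues under the sampled conditions. Its abundance is convenient and its melt profile is consistent with a single product. Differences of around twofold or less would be better measured with a second reference included, and a new treatment or developmental stage would need its own stability check.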